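Why might a good drug fail its quality test? Inhibitors of mTOR stimulate cellular recycling, and are expected to raise its marker, LC3. Yet recycling also digests LC3, and in cells with high baseline activity the level can drop. Blocking digestion prevents the drop.

An active bacterial gene can also seem to fail. When strongly expressed in minimal medium, the reporter PpFbFP loses brightness per cell although transcription holds steady, partly because it is broken down. In both cases, disposal is mistaken for a lack of manufacture.

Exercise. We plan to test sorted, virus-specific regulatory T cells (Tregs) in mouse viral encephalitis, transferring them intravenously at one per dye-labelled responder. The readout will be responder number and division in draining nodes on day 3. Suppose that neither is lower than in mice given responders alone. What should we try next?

Solution. An accumulated amount is standing in for a rate, which is unsafe if groups lose material at different speeds. Divided responders correspond to LC3 or the reporter, and leaving the node corresponds to breakdown. Controls lose these cells readily, while Tregs appear to hold them in place as well as limit division. Effective Tregs can thus raise both day 3 readings, and be wrongly dismissed.

Before raising the dose, widen the sampling, since emigrants, unlike digested proteins, can be recovered. Use at least three to five mice per group on each of days 3, 4 and 5. Read absolute counts and dye profiles from node, spleen and brain together, checking death with Annexin V. Suppression should appear as less dilution after day 3 and fewer responders in spleen and brain, even if the node stays crowded.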